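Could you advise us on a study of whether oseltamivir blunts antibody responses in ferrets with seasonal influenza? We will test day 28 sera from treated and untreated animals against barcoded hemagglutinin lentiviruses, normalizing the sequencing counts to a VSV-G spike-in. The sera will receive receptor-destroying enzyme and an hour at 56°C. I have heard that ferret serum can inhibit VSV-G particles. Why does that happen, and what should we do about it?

Nobody has established why. Sera from influenza-infected ferrets are reported to reduce infection by VSV-G lentivirus while sparing the same virus with the retroviral envelope RdPro. Sera from protein-vaccinated mice reportedly affect neither. Ferret serum might have its own nonspecific activity, but infection history or sample preparation could also account for the difference. Your enzyme and heat steps could lessen the inhibition, leave it alone or even introduce it, so do not treat them as protection.

The consequence is clear whatever the cause. You calculate remaining infectivity as the ratio of test counts to spike-in counts with serum, divided by that ratio without serum. If serum halves the spike-in's infectivity, your answer doubles and neutralization looks weaker. Should inhibition differ between your groups, it could mimic or hide a drug effect.

Here is how I would proceed.

1. Choose RdPro as your first candidate. It works as a standard, though its advantage still needs confirming. If you only have VSV-G, test that before making anything new.
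2. Prepare two or three study sera exactly as you intend to for the assay, including both treatment groups.
3. On one plate, titrate them against the candidate alone in duplicate. Begin at your highest planned serum concentration and include no-serum wells.
4. Divide each signal by the no-serum mean. This is the deciding step, because a usable control stays near 1 across the whole series.
5. If the curve drops, repeat with the other envelope. If both drop, examine cell viability and use neither for normalization.
6. Repeat the plate if you change the species, source or treatment of the sera.

Run that plate before committing the remaining samples. Then compare your treated and untreated ferrets using an envelope that stayed flat, spiked in to give about 1% of the viral DNA recovered without serum.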